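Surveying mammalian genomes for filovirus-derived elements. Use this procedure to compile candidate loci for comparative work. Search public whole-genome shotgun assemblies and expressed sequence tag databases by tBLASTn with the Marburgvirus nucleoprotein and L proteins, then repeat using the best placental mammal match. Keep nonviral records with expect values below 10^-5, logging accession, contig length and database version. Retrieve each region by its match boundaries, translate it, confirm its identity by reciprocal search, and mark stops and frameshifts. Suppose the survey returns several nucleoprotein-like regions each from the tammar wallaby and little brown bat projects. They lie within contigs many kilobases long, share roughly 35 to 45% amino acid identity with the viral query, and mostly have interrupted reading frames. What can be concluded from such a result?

The first question is whether these sequences belong to the animals, since shotgun projects can contain foreign material and false joins. Filoviruses, however, have RNA genomes and no DNA stage, so virus in a tissue sample would not ordinarily enter a genomic DNA library. Contaminating laboratory clones or cDNA should closely match known viruses and retain their reading frames. These regions share only 35 to 45% amino acid identity and mostly carry stops or frameshifts, as expected after long residence in a host genome.

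Assembly error fares little better. A misjoin can misplace a sequence but cannot invent a nucleoprotein gene. The artefact would require divergent, degraded filovirus-like DNA to enter two separate projects and then be joined repeatedly into long contigs. An individual frameshift or junction in a draft assembly may be wrong, but errors are very unlikely to explain the whole pattern. Host repeats or genes in the flanks would document each locus during ordinary annotation.

Chance similarity is also a small concern. It could account for a short, compositionally biased hit near the threshold, but not for several extended matches at this identity that return filovirus nucleoproteins in reciprocal searches.

The reasonable conclusion is that the tammar wallaby and little brown bat genomes carry endogenous filovirus-like nucleoprotein elements, mostly pseudogenised. These record past germline integration of sequences from relatives of living filoviruses, probably through host retrotransposon machinery, and are suitable candidates for comparative work. They do not establish current infection, reservoir status or function. Nor does the number of regions give the number of integrations, since copies can duplicate afterwards. The next steps are to align the elements, build trees, and compare flanking sequences in related species to identify shared insertions and assign minimum ages.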